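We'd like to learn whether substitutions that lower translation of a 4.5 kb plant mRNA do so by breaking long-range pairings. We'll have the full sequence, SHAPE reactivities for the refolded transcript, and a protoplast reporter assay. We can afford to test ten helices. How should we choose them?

Consider what a candidate must look like to reach your assay. Whenever a usual trait becomes compulsory, real cases lacking it go uncounted. Water laboratories recognize Legionella by its need for cysteine, and so reject true isolates that, for unknown reasons, grow sparsely without it.

Low reactivity could become your compulsory trait. Some working helices lack it, probably because they are transient or need proteins, so you might wrongly dismiss pairing as the explanation.

SHAPE reports the dominant refolded state, and limited evidence suggests that sampling and parameter nudges may not reveal what it hides. Fold the whole sequence both with and without the data, with no distance cap. Among helices touching your substitutions, try four shared and three unique to each fold, a reasonable though untested split. Rank by pairing probability within groups, without demoting reactive or locally paired strands, then test whether compensatory changes restore translation.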